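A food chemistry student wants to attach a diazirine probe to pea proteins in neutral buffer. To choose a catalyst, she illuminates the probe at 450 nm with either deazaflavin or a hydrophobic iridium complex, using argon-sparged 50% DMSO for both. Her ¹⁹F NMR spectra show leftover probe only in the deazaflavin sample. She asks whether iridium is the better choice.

1. Why can't she decide yet?

Her solvent penalises one candidate. In the light, deazaflavin oxidises DMSO to dimethyl sulfone and is itself lost sooner, so leftover probe may say little about its performance in buffer.

2. What should she run next?

She should test 10 µM deazaflavin with 100 µM probe in phosphate-buffered saline, pH 7.4, limiting DMSO to the 2% from stocks. Hydrophobic iridium can remain in 50% DMSO, while a water-soluble analogue offers a fair match in buffer. After 10 minutes of argon, she should illuminate for 1, 2, 5 and 15 minutes and add 100 µM 4-(trifluoromethyl)benzoic acid. Percentage conversion is 100 × (1 − R/R₀), where R and R₀ are the lit and dark probe-to-standard integral ratios.

3. How can she verify her conclusion?

The penalty's size is uncertain, so she should compare deazaflavin in both media. Fading catalyst absorbance and a sulfone proton peak near 3.1 ppm would support the explanation. Labelling pea proteins in aerated buffer settles the choice, and iridium may still win.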